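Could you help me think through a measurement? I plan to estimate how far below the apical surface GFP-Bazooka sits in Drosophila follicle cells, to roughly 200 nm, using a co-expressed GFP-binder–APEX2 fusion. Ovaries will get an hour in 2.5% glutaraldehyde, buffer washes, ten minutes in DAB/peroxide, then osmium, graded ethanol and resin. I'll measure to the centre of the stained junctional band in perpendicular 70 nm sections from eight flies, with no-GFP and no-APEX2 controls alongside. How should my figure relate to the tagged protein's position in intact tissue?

Let's put each possible error beside our 200 nm allowance, starting with the chemistry. An hour in glutaraldehyde could cost some enzyme activity, but APEX2 tolerates this kind of fixation well, and the washes remove free aldehyde. Partial loss would make the band paler without moving its centre. Nonspecific deposit would have to form a competing junctional band to mislead us, whereas endogenous activity is mainly in organelles. Our no-APEX2 control would reveal that, and the no-GFP control shows where unbound probe stains.

Next we can check supply. With a rough tissue diffusion coefficient of 10–100 μm² per second, DAB crosses 20 μm in seconds to under a minute, against ten minutes available. Millimolar reagents in the bath greatly exceed what a few ovaries consume. The tag, binder and enzyme add roughly 10 nm of offset, and the product spreads perhaps a few tens of nanometres. Even if the band's darkness saturates, its centre should move far less than 200 nm.

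The larger term is dimensional change. Fixation, dehydration and embedding might shrink lengths by roughly 5–15%, with some additional compression along the cutting direction. Bazooka lies at the apical junctions, so we expect a distance of around a micrometre or less, giving a shortfall of up to roughly 50–150 nm. We would need a distance of two micrometres or more, or unusually severe shrinkage, for this to dominate. A 10° section tilt contributes only about 15 nm per micrometre.

We should therefore expect the figure to match the tagged protein's position in intact tissue to about 200 nm, probably reading slightly short. We can proceed as planned, comparing egg chambers of the same stage and defining the apical surface consistently at the base of the microvilli. We should report it as the centre of the GFP-Bazooka band measured in embedded tissue.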